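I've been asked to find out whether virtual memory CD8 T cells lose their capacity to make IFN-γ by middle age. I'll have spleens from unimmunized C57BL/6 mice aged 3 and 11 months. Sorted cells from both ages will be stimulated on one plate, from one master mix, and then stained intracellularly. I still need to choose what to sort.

Uneven stimulation between runs is the obvious worry, but the shared plate and mix deal with that. I'm less comfortable letting a marker pattern stand for an identity. Such patterns are only known to be exclusive among the things originally examined, and anything else that matches gets counted too. In Listeria typing, some strains give another serotype's PCR bands, inflating its count however often the test is repeated.

If I took the usual CD44hi CD122hi CD49dlo cells, the unwanted matches would be Ly49+ regulatory CD8 cells. The Helios+ ones make little or no IFN-γ, and the population peaks at about the age of my older mice. If their share rises, the percentage of responders will fall even with virtual memory cells unchanged, and I'd report a defect that isn't there.

Not every lab finds the same thing, so I'll measure that share in each animal. I'll add anti-Ly49 clone 14B11, setting its boundary with naive CD8 cells as negatives and NK cells as positives. Then I'll sort both sides of the gate, stimulate equal numbers separately, and base the age comparison on the Ly49− cells.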